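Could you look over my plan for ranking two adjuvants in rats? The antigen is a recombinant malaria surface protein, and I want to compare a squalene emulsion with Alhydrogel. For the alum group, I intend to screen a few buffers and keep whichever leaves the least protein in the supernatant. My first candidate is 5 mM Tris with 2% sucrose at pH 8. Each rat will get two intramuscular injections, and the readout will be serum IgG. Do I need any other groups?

Add an alum group with salt. In mice, influenza hemagglutinin stem protein on alum raises lower titers and protects less well in NaCl-free Tris–sucrose than with 140 mM NaCl, although the pH is identical and both adsorb over 90%. With your protein in rats, choosing on binding alone could weaken the benchmark and flatter the emulsion.

Prepare your Tris–sucrose formulation twice, once as planned and once with 140 mM NaCl. Calculate concentrations for the finished injection, counting the volume of the Alhydrogel stock. Keep Tris, sucrose, pH and aluminum equal.

Spin down a sample of each and assay the supernatant to record adsorption. Do not discard a formulation just for binding 70–80%. The stem protein binds at that level in PBS and still gives higher mouse titers than it does without NaCl.

Immunize all groups on the same schedule, including an antigen dose low enough to leave the response below its plateau, and measure IgG together. Rank the emulsion against whichever alum group responds better.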